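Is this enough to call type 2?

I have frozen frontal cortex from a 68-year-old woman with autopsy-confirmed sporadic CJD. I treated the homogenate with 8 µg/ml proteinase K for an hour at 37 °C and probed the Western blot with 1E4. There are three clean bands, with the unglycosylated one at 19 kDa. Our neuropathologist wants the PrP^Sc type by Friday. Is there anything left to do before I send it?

Most people would check the markers, perhaps run a longer gel, and report type 2. However, even a perfectly measured 19 kDa band establishes no type under your conditions. With 1E4 and only 5–10 µg/ml proteinase K (PK), type 1 can run at 19 kDa too, with its familiar 21 kDa band dominating only above 25 µg/ml. Largely PK-sensitive abnormal PrP can look similar, and so can non-CJD brain, faintly, on overexposed film.

Underdigestion can therefore make the apparent fragment smaller. One unproven explanation is that 1E4 favors a short, weakly resistant fragment that more enzyme destroys.

Here is what to do.

1. Digest equal aliquots with 0, 5, 10, 25, 50 and 100 µg/ml PK for one hour at 37 °C.
2. Treat known type 1, known type 2 and non-CJD brain identically, and probe parallel blots with 1E4 and 3F4.
3. Find the doses where those controls read 21 kDa, 19 kDa and blank, respectively. Assign a type only there, normally at 50 µg/ml or more. This step matters most.
4. Track your patient's band. If 19 kDa persists and also appears with 3F4, that supports type 2. If it gives way to 21 kDa, that supports type 1. Suspect a mixture only if both persist.
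5. If the signal fades around 25 µg/ml and 3F4 shows nothing, assign neither type. Investigate PK-sensitive PrP^Sc by immunohistochemistry, PRNP sequencing, phosphotungstate enrichment with and without PK, or thermolysin histoblotting, against non-CJD tissue. A five-step 1E4 ladder instead suggests variably protease-sensitive prionopathy.

The evidence for these misleading patterns is thin, and their frequency is unknown. Thresholds may also move with enzyme activity, buffer and tissue load, so rely on your controls.

If Friday comes first, report the band size, antibody and digestion conditions with "type undetermined." Do not write even "provisional type 2."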